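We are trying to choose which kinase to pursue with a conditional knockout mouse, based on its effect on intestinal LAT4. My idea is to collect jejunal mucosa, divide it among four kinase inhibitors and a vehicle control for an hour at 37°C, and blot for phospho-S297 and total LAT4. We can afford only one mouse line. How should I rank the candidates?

Your ranking depends on having intact LAT4, so fix the preparation first. If you collect mucosa by scraping, the protein may be too degraded to measure, probably because damaged cells mix with gut proteases. A fading band could then send you after the wrong kinase.

1. Start with whole villi. At 0–4°C, open and gently wipe the jejunum, then shake pieces through three washes of calcium- and magnesium-free PBS. Rotate for 30 minutes in PBS with 2 mM EDTA, invert in fresh PBS, and pellet the released villi.
2. Include protease and phosphatase inhibitors during collection and lysis, but rinse out phosphatase inhibitors before treatment.
3. Shorten the 37°C exposure to about 10 minutes, and never exceed 20, because LAT4 also decays in isolated villi.
4. Blot the membranes and rank compounds by (phospho-LAT4/actin)/(total LAT4/actin), relative to vehicle from the same mouse.

How much isolation shifts phosphorylation is uncertain. Begin with vehicle alone, checking full-length LAT4 and fragments before and after warming. Do not count on staining as a fallback, since the established phospho-S297 antibody fails on cryosections.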